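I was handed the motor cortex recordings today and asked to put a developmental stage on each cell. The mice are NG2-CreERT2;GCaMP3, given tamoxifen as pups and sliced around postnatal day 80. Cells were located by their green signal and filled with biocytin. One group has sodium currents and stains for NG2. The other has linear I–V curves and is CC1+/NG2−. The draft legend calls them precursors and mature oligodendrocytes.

I doubt that second label, because the operator could only patch what glowed. Native GCaMP3 dims as oligodendrocytes mature, leaving mostly earlier stages visible even in adults. Neither CC1 nor a linear curve tells me that a cell makes myelin.

I will write "differentiating (putatively premyelinating) oligodendrocytes, selected by live fluorescence." Since the dimming is not well quantified, I will also stain for myelin basic protein and inspect thin confocal sections. I expect negative branches beside stained myelin, but any fill that continues into positive sheaths gets reclassified as myelinating.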